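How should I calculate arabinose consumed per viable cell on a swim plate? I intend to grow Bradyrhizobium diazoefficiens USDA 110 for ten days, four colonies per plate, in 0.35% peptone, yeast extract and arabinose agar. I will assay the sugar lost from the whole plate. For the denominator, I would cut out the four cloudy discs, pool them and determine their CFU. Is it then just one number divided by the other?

The division is fine, but your denominator omits live cells outside the discs, which pushes the result upward. In your setup, clear agar holds about 10⁷ CFU/ml at 4 mm beyond the outer edge. The enclosed centre holds about 10⁸ CFU/ml, and the thin lines between neighbours hold more. How much this changes the total depends on the volumes involved, so count those regions too.

1. Before cutting out the discs, sample clear agar about 16, 8, 4 and 2 mm from the edge, as space allows, moving inward with a new tip each time. Sample the centre, the lines and the discs as well. One distance will not tell you how far the population reaches.
2. Process an uninoculated plate as a blank, plus agar spiked with a known number of cells to measure recovery.
3. Try drop plating first. Put 100 µl of agar into 900 µl of sterile water, vortex for 30 seconds, shake for 10 minutes and vortex for 30 seconds more.
4. Plate triplicate 20 µl drops of tenfold dilutions, starting with total dilutions of 10⁻² to 10⁻⁶ for clear agar and continuing to 10⁻⁸ for cloudy agar.
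5. Count after five days. CFU/ml is mean colonies per drop divided by (0.02 ml × total dilution), including the first tenfold step. Twenty colonies at 10⁻⁴ would mean 10⁷ CFU/ml.
6. Where counts clearly exceed the blank, look at fluorescently tagged cells in place to separate residents from carryover.
7. Multiply each region's density by its volume, which is area times agar depth, and add the products.

Central cells are alive but have suppressed growth and motility, so describe your ratio as a plate average at harvest. Divide the sugar lost by the summed CFU of the cloudy and clear regions together.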